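Ratio imaging is supposed to report a cell's calcium regardless of how much dye it holds. You excite Fura-2 at two wavelengths and divide one signal by the other. But if the bottom signal fades faster, the ratio creeps upward in a cell that is doing nothing. Any quotient can do this, because losing from the bottom looks just like gaining on top.

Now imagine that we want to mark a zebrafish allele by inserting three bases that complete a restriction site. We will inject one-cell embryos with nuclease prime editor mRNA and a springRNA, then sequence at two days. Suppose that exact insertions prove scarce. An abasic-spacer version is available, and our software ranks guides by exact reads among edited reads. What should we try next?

Look at what the software divides by. That total depends on the guide, so a guide can move up the ranking simply by reducing it. Exact reads are our top wavelength, and edited reads are the fading one, because the spacer cuts out products containing copied scaffold. We could celebrate a doubled score and have no more marked alleles.

The microscopist has to model the drift. We have it easier, since we can divide by all reads, including unedited ones. On that measure, the spacer gives no detectable gain in embryos, though few loci have been examined. It does help cultured human cells, and nobody knows why they differ. So try a pegRNA with a homology arm, which gives several times more exact insertions, probably by specifying the second junction. Make the arm about 13 nucleotides and the primer-binding site 10 to 13, keep the embryos at 32°C, and measure yield in about ten individuals.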